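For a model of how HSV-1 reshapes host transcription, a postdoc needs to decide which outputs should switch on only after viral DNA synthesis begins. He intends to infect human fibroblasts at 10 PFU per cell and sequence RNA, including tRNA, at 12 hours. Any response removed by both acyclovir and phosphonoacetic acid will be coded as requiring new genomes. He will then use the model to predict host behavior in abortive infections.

This rule will miscode at least one output. Both drugs eliminate tRNA induction under these conditions, and so does deleting the viral polymerase. Yet virus lacking the transcriptional regulator ICP4 makes no new genomes and raises nuclear-encoded tRNA about as much as wild type. The model would predict no response for an abortive infection that gives a full one. Agreement between the drugs offers no protection, as they target the same enzyme.

The design needs an ICP4-mutant arm beside the mock, untreated and drug arms. He should check genome numbers by qPCR and measure total viral RNA relative to spike-ins in all of them. Precursor tRNAs deserve their own output, since their increase is much larger than that of mature forms.

A response present under any confirmed block should be allowed to occur without new genomes, with room for replication to add to it. A response absent under all blocks remains unassigned, given that the ICP4 mutant itself has reduced viral expression.

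He should drop the two-drug rule and collect the extra arm before fitting the model.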